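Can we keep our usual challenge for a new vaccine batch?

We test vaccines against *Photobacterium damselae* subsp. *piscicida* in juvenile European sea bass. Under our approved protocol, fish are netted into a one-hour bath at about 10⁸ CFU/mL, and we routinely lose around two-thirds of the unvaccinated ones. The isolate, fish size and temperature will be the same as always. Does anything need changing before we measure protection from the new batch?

**Best answer:** No, keep your protocol. Baths with this bacterium become unreliable when too few cells get into the fish. That happens with intact yellowtail kingfish dipped for a couple of minutes, where mortality tends to stay low and erratic even as the concentration rises. In that setting, a small tail cut under anesthesia provides a consistent way in.

Your bath already kills about two-thirds of controls, so entry is clearly adequate for your host and exposure time. That figure sits within the 60–80% range you want for detecting protection. Wounding would add a welfare cost and bypass the skin, where some of the vaccine's protection might act.

Verify the concentration by plate count, and handle vaccinated and control fish identically with the operator blinded. Use replicate tanks, euthanize moribund fish, and confirm infection by kidney culture and PCR. Then calculate relative percent survival as 100 × (1 − vaccinated mortality/control mortality). Report control mortality beside it, so readers can see whether the challenge behaved as usual.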